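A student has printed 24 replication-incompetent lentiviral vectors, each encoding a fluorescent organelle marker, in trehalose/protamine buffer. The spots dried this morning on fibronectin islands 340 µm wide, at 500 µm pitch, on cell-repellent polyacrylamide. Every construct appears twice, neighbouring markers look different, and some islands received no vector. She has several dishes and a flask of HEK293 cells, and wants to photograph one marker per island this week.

**1. Which washes does she need around the time of seeding?**

She should start with none. It seems sensible to remove loose vector beforehand and unattached cells afterwards, but either rinse can increase cross-contamination. Undisturbed vector appears to stay largely where it dried, transducing the cells that land on it, so estimates based on free diffusion are misleading. A rinse may lift vector, or weakly attached cells carrying it, and sweep them across the 160 µm gap to the next island. A mitochondrial marker could then appear where only a nuclear marker was printed.

**2. How should she get from dried spots to cells ready for imaging?**

She keeps the dishes on ice and seeds them today, because freezing substantially reduces transduction. She gently adds cells in complete medium to the unrinsed array at about 40% confluence, then leaves the dish still for 30 minutes at room temperature. Next she moves it smoothly to 37 °C and 5% CO₂ in that same medium. Unattached cells can stay, since the repellent gel already confines growth to the islands. She images after two to three days, as by day four HEK293 cells form mounds that detach easily. Changing the medium for imaging is fine once the array is established.

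**3. How firm is this advice, and how can she check it?**

The evidence is qualitative and limited to HEK293 cells on this surface, and the sweeping explanation is untested. She should estimate contamination as fluorescent cells divided by total cells on the vector-free islands, confirm that duplicates match, and look for markers belonging to neighbours. If contamination is high, she should first examine liquid handling and overgrowth. A rinse is worth adopting only if it outperforms unrinsed dishes from the same print run. She should also make that comparison whenever she changes the cells, buffer or substrate.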